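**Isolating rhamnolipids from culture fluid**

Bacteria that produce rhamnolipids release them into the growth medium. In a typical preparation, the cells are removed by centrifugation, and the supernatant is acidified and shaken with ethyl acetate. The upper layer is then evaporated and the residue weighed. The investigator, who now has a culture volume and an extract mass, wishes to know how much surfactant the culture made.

Extract mass reflects production only when the product reaches the solvent. Excess or insufficient acid promotes an interphase, a boundary layer that apparently can retain half the rhamnolipid or more, even when the water is almost fully depleted. For minimal medium, therefore, adjust to pH 3.0, correcting overshoot before adding solvent. Determine recovery by dividing the rhamnolipid mass in the organic phase by that in the original supernatant, each obtained from HPLC concentration and measured volume. Because evidence for this optimum is limited, compare recoveries at pH 2 to 5 for unfamiliar cultures.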